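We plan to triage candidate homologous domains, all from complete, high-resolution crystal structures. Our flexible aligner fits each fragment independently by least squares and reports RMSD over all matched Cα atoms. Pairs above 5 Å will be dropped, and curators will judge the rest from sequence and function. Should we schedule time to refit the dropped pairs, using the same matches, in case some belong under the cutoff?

Poor coordinates would be the usual worry, but errors in structures this good are tiny beside 5 Å.

More interesting is that your score is taken after the pieces have moved separately. Such freedom improves the fit of wrong candidates as well as right ones. Unrelated proteins share short fragments, so bending can make them pass for homologs, and that misleads anyone who treats a low value as evidence of kinship.

Your question, though, concerns only the high values. Fitting fragments independently always includes the option of moving them all together, so one rigid superposition of the same matches cannot give a smaller RMSD. A pair above 5 Å with bending stays above it without bending. Some decoys may well slip through to your curators, but that has no bearing on whether a dropped pair deserves rescue.

Leave the refitting off the schedule, and drop those pairs on the reported RMSD as planned.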